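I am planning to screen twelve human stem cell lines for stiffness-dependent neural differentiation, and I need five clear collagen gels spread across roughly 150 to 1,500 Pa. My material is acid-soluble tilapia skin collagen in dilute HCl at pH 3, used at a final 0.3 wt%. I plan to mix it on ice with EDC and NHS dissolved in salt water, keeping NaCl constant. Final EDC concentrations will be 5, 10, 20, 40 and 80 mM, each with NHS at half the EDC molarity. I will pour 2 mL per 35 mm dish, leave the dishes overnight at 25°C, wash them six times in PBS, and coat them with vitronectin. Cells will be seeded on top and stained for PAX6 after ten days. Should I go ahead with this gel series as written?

Your series depends on more EDC giving a stiffer gel across a tenfold range, so that assumption needs the closest look.

At pH 3 and on ice, the collagen should begin as dissolved molecules. Crosslinking them before fibrils form favors clarity, and constant NaCl removes one source of variation. Overnight setting at 25°C is below tilapia collagen's melting temperature, and six adequately long washes should remove soluble reagents.

The coupling is less predictable. Your collagen is about 3 g/L, giving roughly 3 × 1.2 mmol/g = 3.6 mM carboxyl groups and 3 × 0.3 mmol/g = 0.9 mM amines. Even 5 mM EDC exceeds both. That does not prove saturation, because acid hydrolyzes EDC and leaves very few amines reactive. However, the mixture is essentially unbuffered, so changing the reagents may also change its pH and reaction rate.

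NHS rises alongside EDC, from 5/2 = 2.5 mM to 80/2 = 40 mM. That ratio is customary, but it does not guarantee more bridges between molecules. Activated carboxyls can also link within one molecule or remain as esters, changing collagen's charge and solubility. The upper doses could therefore plateau, soften or turn cloudy. Fixing NHS at a lower level might help, but the best level cannot be calculated from these facts.

The gels then move into PBS, where remaining esters can react and loosely linked collagen can form fibrils. Finally, they spend ten days at 37°C, near or above the melting temperature of uncrosslinked tilapia collagen. Crosslinking protects against this, but the weakest gels risk shrinking or dissolving. PAX6 staining would not tell you whether the intended stiffness differences had survived.

I would not start the twelve-line screen as written. First run a cell-free grid of your five EDC levels against independently varied NHS, for example 2.5, 10 and 40 mM. Measure modulus and clarity after washing and coating, and again after ten days in medium at 37°C, then choose five recipes from those measurements. I expect some clear, usable gels, but am fairly confident that the original five would not spread evenly across 150 to 1,500 Pa.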